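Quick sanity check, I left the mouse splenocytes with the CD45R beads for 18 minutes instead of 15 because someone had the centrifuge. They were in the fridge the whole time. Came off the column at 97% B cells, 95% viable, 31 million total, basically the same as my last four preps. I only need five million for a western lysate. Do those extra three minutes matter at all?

No, the extra three minutes don't matter, so use the cells as planned. The 15 minute incubation has some leeway, particularly in the fridge. A much longer or warmer incubation can increase nonspecific labelling, but that would show up as lower purity, and your 97% purity, 95% viability and yield all match your previous preps.

For the lysate, I'd do the following:

- Wash your five million cells once or twice in cold, protein-free PBS, because BSA or serum from the separation buffer will inflate the protein assay and can distort the gel around 66 kDa.
- Lyse in about 50 to 100 µL of cold RIPA with protease inhibitors, adding phosphatase inhibitors if you're probing for phosphoproteins. Resting B cells have little cytoplasm, so a small volume keeps the lysate concentrated enough to load.
- Leave it on ice for 20 to 30 minutes, spin at about 14,000 g for 10 minutes at 4 °C, and keep the supernatant. There's no need to remove the beads first.

With 26 million cells to spare, it's worth snap freezing a few washed pellets of five million each and storing them at −80 °C, so a repeat blot won't cost you another mouse.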